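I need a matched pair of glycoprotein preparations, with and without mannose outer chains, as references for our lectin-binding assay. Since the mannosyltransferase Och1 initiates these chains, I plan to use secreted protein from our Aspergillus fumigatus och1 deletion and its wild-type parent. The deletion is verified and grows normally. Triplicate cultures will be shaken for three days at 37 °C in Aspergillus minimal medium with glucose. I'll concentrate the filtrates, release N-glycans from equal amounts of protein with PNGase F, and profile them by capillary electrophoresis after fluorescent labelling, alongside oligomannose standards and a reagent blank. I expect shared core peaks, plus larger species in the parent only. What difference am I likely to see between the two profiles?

Your comparison needs the deletion to remove outer chains, and it needs the parent to be making them in these cultures. The verified deletion should take care of the first. Normal growth makes a secondary difference from sickness less likely, but it would fit equally well with a pathway that is barely used.

Could the analysis hide a real difference? PNGase F releases oligomannose glycans, including extended ones, and your standards and blank cover sizing and reagent peaks. One label per glycan means that long, heterogeneous chains give weak, dispersed signals, although abundant, moderately extended species should still show. The filtrate is also an enzyme mixture, so three days at 37 °C gives any secreted mannosidases time to trim the chains. That would bring the profiles closer together.

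Then there is the medium, which sets the fungus's glycosylation state as well as feeding it. Extensive outer chains are routine in baker's yeast, but secreted Aspergillus proteins mainly carry small oligomannose glycans, roughly Man5 to Man9, sometimes with galactofuranose or a few extra hexoses. Having Och1 therefore does not ensure much elongation, and nothing you describe shows that it happens in glucose minimal medium. The standard recipe imposes little cell-wall stress and has essentially no added calcium. Calcium affects both cell-wall signalling and the Golgi ion balance on which mannosyltransferases depend, so it is a plausible way to bring out Och1-dependent elongation, though that would need testing.

The weak point is thus your positive reference. Under the planned conditions, I expect nearly identical profiles, with shared oligomannose peaks and few or no larger species unique to the parent. That would not mean the deletion had failed, but it would leave you without a pair that differs in outer chains.

Before making the triplicate preparations, profile a small pilot of both strains in your medium with and without a substantial calcium supplement, keeping the level below that which causes heavy phosphate precipitation. Scale up only a condition in which the parent shows a clear series of larger glycans that the deletion lacks.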